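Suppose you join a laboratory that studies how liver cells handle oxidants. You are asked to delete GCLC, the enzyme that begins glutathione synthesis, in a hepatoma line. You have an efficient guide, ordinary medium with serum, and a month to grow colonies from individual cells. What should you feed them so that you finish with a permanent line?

Many of you will reason that losing glutathione disables GPX4, so we should prevent ferroptosis. Yet in pancreatic cancer cells, where this advice originates, GPX4 apparently carries on, and most of the death is apoptosis. Others will suggest glutathione ethyl ester. It is designed to enter cells, but you cannot take for granted that it restores their supply.

Here is what to write down. Dissolve ordinary reduced glutathione fresh, add it to 3 mM, and include 100 µM β-mercaptoethanol. Keep the pair present during cloning and ever after, and save the little colonies that appear late.

Could you leave out the β-mercaptoethanol? For four days you might see no difference. Wait ten to seventeen days, though, and you should expect next to no colonies. That is why we judge a medium by cloning.

Not every laboratory sees the same behavior, and yours are liver cells, so test them. Take the supplements away for four days and measure survival and lipid peroxidation. Partial rescue by a caspase inhibitor points to apoptosis. If peroxides accumulate and vitamin E saves the cells, add ferroptosis protection.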